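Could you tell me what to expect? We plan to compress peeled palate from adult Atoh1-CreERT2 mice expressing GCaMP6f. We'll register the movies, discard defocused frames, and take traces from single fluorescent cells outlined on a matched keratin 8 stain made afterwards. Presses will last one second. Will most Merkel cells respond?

Movement is the usual fear, but your registration and frame rejection address that.

More interesting is a label borrowed from another tissue. Such labels can include unfamiliar cells, whose behaviour gets credited to the intended ones. In palate, this skin driver can mark mostly non-Merkel cells, which also respond to pressure.

That error requires the driver to decide which cells count. Yours only supplies the indicator, since keratin 8 identifies every cell you measure. Had you relied on fluorescence alone, I would have suggested VGLUT3-Cre and a specificity count.

As it is, go ahead. Subtract background, calculate each cell's change relative to baseline, and report the responders as Merkel cells. Expect a minority to respond, perhaps one in five.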